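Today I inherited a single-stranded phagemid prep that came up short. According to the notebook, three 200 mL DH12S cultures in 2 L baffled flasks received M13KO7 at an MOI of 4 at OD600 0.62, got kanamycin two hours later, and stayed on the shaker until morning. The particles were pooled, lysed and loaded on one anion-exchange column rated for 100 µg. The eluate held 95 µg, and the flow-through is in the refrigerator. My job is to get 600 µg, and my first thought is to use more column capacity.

Yield from DH12S and M13KO7 tracks the number of cells that were infected to begin with. A poor harvest can therefore come from adding helper around OD600 0.05–0.1, or from diluting the infected culture. These flasks were infected at 0.62, with enough helper, and kept at that volume, so neither cause applies. My first reading stands, because recovering 95 µg from a 100 µg column looks like saturation.

I will leave the culture steps alone. First I will precipitate a little flow-through and look for the phagemid on a gel. If it is there, I will pass the remainder over fresh columns. For future batches I will allow one high-capacity column per flask, rated comfortably above 300 µg, since a good flask can exceed that amount.

These infection conditions do not perform equally in every lab, so I will also check the next batch before loading it. Particles from 1 mL, digested with proteinase K and SDS, should give a strong band on 0.7% agarose.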